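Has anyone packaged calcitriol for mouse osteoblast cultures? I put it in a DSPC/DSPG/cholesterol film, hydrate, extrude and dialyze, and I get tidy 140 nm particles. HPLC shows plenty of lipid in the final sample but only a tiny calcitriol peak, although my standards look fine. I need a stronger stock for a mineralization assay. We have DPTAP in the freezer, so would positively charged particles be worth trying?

Replace the DSPC with DOPC instead. With cholesterol present, saturated DSPC typically ends up carrying about 2% of the calcitriol you added, whether paired with DSPG or DPTAP. Unsaturated DOPC carries about 60%, with little change in diameter or surface charge, so tidy particles tell you nothing about drug content.

Those numbers come from limited evidence, so verify your new batch by HPLC. Calculate percent retention as 100 × drug amount after dialysis / drug amount before extrusion, and treat your osteoblasts according to the measured concentration.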